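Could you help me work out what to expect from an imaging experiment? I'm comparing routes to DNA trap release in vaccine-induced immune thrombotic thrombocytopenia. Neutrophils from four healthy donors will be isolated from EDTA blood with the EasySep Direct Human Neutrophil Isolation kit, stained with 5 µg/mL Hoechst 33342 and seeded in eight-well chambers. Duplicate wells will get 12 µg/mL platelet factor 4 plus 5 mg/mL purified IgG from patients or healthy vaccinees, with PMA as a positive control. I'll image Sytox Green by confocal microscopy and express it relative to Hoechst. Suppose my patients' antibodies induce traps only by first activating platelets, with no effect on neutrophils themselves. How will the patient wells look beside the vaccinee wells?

A neutrophil in this experiment first sits in EDTA blood, surrounded by roughly fifty platelets for every neutrophil. Calcium chelation suppresses the selectin and integrin binding that would attach those platelets to it. It then remains untouched while magnetic particles remove other cells, including platelets, and is transferred into culture medium, where divalent cations restore its responsiveness.

The main question is whether enough platelets accompany it to relay the antibody signal. Any that remain could be activated by PF4 and patient IgG, making an indirect effect look direct. However, a clear rise across the well would require many neutrophils to receive sustained platelet contact or substantial amounts of released mediators. Depletion followed by pelleting and resuspension should leave only a small fraction of the original platelets, dispersed in an unstirred chamber. An occasional neutrophil might respond, but a broad response is unlikely. Since Hoechst does not reveal platelets, CD41 staining would be the way to investigate an unexpected positive.

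The neutrophil next takes up Hoechst, settles and spends the incubation exposed to concentrated IgG and intermittent illumination. Surface contact, IgG aggregates and violet light can cause some activation or death, allowing Sytox to enter. These exposures are shared by patient and vaccinee wells, and with fresh cells and modest illumination over a few hours, they should produce only a low background. The cell should still be capable of releasing a trap, which PMA will confirm.

Under the stated assumption, the patient wells should look essentially like the vaccinee wells, with mostly intact, lobed, Hoechst-positive nuclei, a few Sytox-positive cells and similarly low Sytox-to-Hoechst ratios. PMA wells should show abundant decondensed and extracellular DNA by roughly three to four hours. A patient-specific increase should emerge when platelets are deliberately added back.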